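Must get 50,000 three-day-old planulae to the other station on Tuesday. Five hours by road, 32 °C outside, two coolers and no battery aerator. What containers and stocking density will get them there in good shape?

I'd use clean, wide-mouthed 2 L plastic bottles filled to the brim, at about two larvae per mL. That means 13 bottles of roughly 3,850 larvae, split between the coolers. For typical small planulae from broadcast spawners, five hours at that density needs no aerator, and bubbles would only damage them. If the coolers can hold 50 L, one per mL gives more margin for delays. For large brooded planulae, aim for 0.5 per mL or less and borrow extra foam boxes.

1. On Monday, check that the bottles fit and rinse them with seawater, avoiding any that have held detergent. Ask the other station to have tanks ready at your temperature and salinity.
2. On Tuesday, aerate filtered seawater (1 µm or finer) at culture temperature, usually 26 to 28 °C, before adding larvae.
3. Just before leaving, concentrate the larvae on a submerged 100 µm sieve and rinse away debris, which consumes oxygen. Count several well-mixed subsamples and divide them up.
4. Cap the bottles with as little air as possible to stop sloshing, then lay them down and wedge them with towels. Fill spare space with bottles of the same seawater for thermal buffering and emergency changes.
5. Keep the coolers shaded in an air-conditioned cabin, with a probe thermometer readable from outside. Carry gel packs separately, adding one wrapped in a towel and clear of the bottles only if the water climbs a degree above culture temperature.
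6. On arrival, float the bottles for 20 to 30 minutes, mix in local water gradually and release at 0.5 per mL or less.

Doubled fish bags work well if bottles pack badly, provided they're supported and tied without air pockets. If the trip stretches beyond about eight hours, change half the water through the sieve.

Three-day-old larvae may already be starting to settle, so keep rubble and conditioned surfaces out, and gently rinse the walls and caps when unpacking.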